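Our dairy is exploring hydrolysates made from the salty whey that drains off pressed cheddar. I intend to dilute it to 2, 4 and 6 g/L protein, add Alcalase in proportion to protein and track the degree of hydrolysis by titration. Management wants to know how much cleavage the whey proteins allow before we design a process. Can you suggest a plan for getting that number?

Remove the small solutes from some whey first. Dialyse it in the cold, changing the distilled water until conductivity holds near 1 µS/cm. Choose 3.5 kDa tubing to retain the smaller whey proteins. Reassay protein, reset the enzyme doses, and hydrolyse treated and original whey at 2 and 6 g/L.

Dilution alone cannot provide a clean baseline, because salt per unit of enzyme stays constant. Citrated plasma can lose around a third of its hydrolysis to dialysable material even when dilute. That may not carry over to whey, but your paired runs will tell you.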